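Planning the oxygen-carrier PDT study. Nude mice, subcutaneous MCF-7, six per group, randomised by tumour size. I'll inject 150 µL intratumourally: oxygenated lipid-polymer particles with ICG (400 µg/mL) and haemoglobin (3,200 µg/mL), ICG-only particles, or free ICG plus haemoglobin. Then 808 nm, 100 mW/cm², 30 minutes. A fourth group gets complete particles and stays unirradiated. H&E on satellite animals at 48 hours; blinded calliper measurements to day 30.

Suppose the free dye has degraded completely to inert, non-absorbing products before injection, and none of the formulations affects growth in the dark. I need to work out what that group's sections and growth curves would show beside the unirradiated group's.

With the dye inert, I am left with an illuminated tumour containing free haemoglobin, compared with an unilluminated tumour containing particles that do nothing in the dark. Near-infrared treatment relies on lightly pigmented, perfused tissue that absorbs weakly and carries heat away. A melanotic tumour would break that assumption, but MCF-7 under nude mouse skin fits it.

Could thirty minutes of light still cause damage? The total is 180 J/cm², but it arrives at only 100 mW/cm², and temperature levels off within minutes. I would roughly estimate a rise of one to three degrees, whereas injury over this period needs about 43°C or more. A superficial tumour in an anaesthetised mouse should stay well short of that.

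Does the haemoglobin change this? At 3.2 mg/mL, it is roughly 2% of the concentration in blood, comparable to what vascularised tissue already contains. It absorbs weakly at 808 nm and is not an effective photosensitiser, so I expect little extra heat and no meaningful singlet oxygen.

I therefore expect the two groups to look essentially alike. At 48 hours, both should show mostly viable tumour with intact nuclei, with similar needle-track injury and any spontaneous central necrosis, but no broad zone of treatment damage. Their growth curves should overlap within animal variation through day 30, with no delay attributable to the laser.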